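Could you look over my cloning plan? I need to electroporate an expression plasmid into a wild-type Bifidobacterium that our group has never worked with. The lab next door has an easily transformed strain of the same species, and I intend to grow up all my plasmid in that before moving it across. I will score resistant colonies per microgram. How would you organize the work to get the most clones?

Prepare the plasmid in your recipient's own restriction-deficient derivative if you have one, and otherwise start with unmethylated DNA from dam⁻ dcm⁻ E. coli. Borrowing a relative can lose you clones, as it does in B. longum DSM 20219, where plasmid from another B. longum strain performs worse than unmethylated DNA.

Before committing to your neighbors' strain, compare its plasmid with unmethylated and ordinary E. coli preparations. Pulse equal, gel-checked amounts into one batch of recipient cells in triplicate, alongside a no-DNA control. Keep whichever clearly wins, or the most convenient if they tie.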